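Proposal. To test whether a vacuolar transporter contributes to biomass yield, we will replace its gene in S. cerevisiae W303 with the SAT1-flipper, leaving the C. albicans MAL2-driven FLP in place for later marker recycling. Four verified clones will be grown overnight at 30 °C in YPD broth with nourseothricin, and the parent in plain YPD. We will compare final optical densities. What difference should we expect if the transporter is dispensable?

Review. The design assumes that a function reserved for later stays idle until called on. Regulated genes seldom oblige completely, and slight expression can have a large biological effect. In plant cells, an uninduced transgene for making the hormone auxin can already stimulate callus growth, so the supposed baseline has a phenotype of its own.

Your idle function is FLP, whose promoter leaks in S. cerevisiae even on glucose. Strains with this cassette grow poorly in nourseothricin broth, probably because excision continually generates sensitive cells, although that explanation is untested. Expect the mutants to fall short of the parent even if the transporter is irrelevant. I cannot say by how much, but you would be assigning the cassette's defect to your gene.

For as long as the cassette must remain, propagate the clones on YPD agar with 10 or 75 µg/mL nourseothricin, where they do grow, choosing a level that stops the parent. Then remove it before measuring yield. Grow overnight in drug-free YP-maltose at 28 °C, plate on YP-maltose for three days, identify sensitive colonies and confirm excision by PCR. Compare those with the parent in plain YPD, and keep the marked originals on selective plates.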